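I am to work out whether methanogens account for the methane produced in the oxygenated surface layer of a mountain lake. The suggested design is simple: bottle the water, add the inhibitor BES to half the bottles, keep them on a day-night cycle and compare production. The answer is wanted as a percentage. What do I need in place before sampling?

I cannot promise that percentage. Control minus BES works only if inhibition is all that BES does, and at 0.5 mM in this sort of water it raises net production in about a third of incubations. Subtraction would then give me a negative share. Even matching rates could conceal inhibition and stimulation cancelling out.

First, I need to see how this water behaves. I will run triplicates with and without 0.5 mM BES for 96 hours, measuring every 6–24 hours because methane can go down before it goes up. I will do this on several dates, as one visit does not predict the next.

Second, I need evidence that does not rely on the inhibitor, and this is the part I must not cut. I will assay mcrA and methanogen 16S rRNA, both genes and transcripts, at the beginning and end. A final sample alone could miss early expression. These assays give no rate, so their value lies in whether they agree with the gas data.

Third, I will repeat the BES comparison in darkness to test light dependence, and in 0.22 µm filtrate, where a rise would suggest abiotic chemistry.

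Fourth, to look for other producers, I will add a treatment at 500 µmol photons m⁻² s⁻¹ and compare methane isotopes and transcripts across treatments. Stressed photosynthetic bacteria might supply the extra gas, but that is only a hypothesis. Light also inhibits methane oxidation, so I will name a candidate only if methane, isotopes and transcripts all shift relative to the control.

My rules are settled, then. If BES raises production, I will not subtract. If production falls or is unchanged, I will wait for the markers. A fall with expressed markers lets me report support for a methanogen contribution, and production with no markers at either end sends me after another source.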